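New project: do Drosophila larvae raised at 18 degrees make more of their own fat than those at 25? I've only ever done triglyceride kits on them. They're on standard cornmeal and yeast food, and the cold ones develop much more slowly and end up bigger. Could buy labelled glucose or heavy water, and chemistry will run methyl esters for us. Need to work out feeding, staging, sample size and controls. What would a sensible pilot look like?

I'd use heavy water, since it reports synthesis from any carbon source, whereas your food would dilute labelled glucose. Make the usual food with 5% D2O, without live yeast, which would make labelled fat itself.

Rear 50 larvae per vial and match by stage. Transfer newly moulted third instars onto label, collecting at 12 and 24 hours at 25 degrees, and 24 and 48 at 18, before wandering. Start with four vials per temperature and time, pooling ten larvae each, plus unlabelled controls to check background and development.

Clear guts briefly, rinse, weigh and freeze. Ask chemistry for palmitate isotopologues, amounts against a C17:0 standard, and body water enrichment from spare larvae. Compare new palmitate per milligram, both per hour and per stage, because cold larvae could synthesise more slowly yet make more overall.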